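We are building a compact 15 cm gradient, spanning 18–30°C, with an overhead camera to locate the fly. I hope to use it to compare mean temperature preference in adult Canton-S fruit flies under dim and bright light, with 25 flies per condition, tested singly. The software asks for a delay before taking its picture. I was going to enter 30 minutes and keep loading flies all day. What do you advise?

Canton-S flies prefer warmer temperatures later in the day, so all-day loading mixes the hour into your measurements. Alternate the lighting conditions within a fixed two-hour daily window.

On 30 cm gradients, single adults of this strain give similar averages at three and 10–20 minutes, though that may not carry over to your device. Photograph about 12 flies per condition at 3, 10 and 20 minutes, varying their release points. Wait out any drift, or average several pictures if flies keep wandering. If individual readings and the lighting difference stay steady relative to your expected effect, enter three minutes.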